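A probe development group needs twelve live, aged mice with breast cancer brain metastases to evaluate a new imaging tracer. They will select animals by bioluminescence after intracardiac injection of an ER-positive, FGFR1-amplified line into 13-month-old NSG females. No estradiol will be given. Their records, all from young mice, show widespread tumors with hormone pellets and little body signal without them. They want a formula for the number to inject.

Take every planning rate from aged hosts, and assume that most or all will develop extracranial tumors. The reason follows from how a usable animal arises.

Injection distributes cells to many organs. Whether they expand depends on the line, the hormone supply and the host's age. Incidence is thus p(line, estrogen, age), and records from young mice sample only one age. In old mice, both brain and body can support outgrowth without estradiol, even after ovariectomy. Borrowing the young rate wrongly predicts an almost tumor-free body.

Next, the mouse must survive the several months that brain lesions need. Let a be the probability of escaping age-related death, roughly two thirds, and c the probability that such a mouse stays within humane limits for systemic burden. Survival is s = a × c. Set those limits beforehand and image head and body separately, since c cannot be assumed to equal one.

If p is brain incidence among survivors, the usable count is binomial with mean N × s × p. Hence N = k/(s × p). For k = 12, assuming s = 0.65 and p = 0.8 gives 24 mice. If systemic disease lowered s to 0.5, the answer would be 30. For 90% assurance, increase N until the binomial probability of at least twelve reaches 0.9.

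These inputs rest on limited evidence, largely from one line. Pilot them, together with tracer tolerability, in aged mice with and without ovaries, beside young ovariectomized mice with and without estradiol. Score signals as positive only when they rise progressively above tumor-free background, then verify by blinded parenchymal counts in spaced brain sections and ex vivo examination of organs.

Because growth depends on the host, any mechanism the tracer targets also needs testing in each host. Ovariectomy leaves other estrogen sources, so none of these groups demonstrates complete hormone independence.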